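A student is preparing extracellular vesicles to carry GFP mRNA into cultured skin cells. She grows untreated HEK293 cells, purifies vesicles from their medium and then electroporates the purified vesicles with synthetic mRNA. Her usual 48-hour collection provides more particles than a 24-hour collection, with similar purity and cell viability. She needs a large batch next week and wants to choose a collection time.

Question 1: What would most people try first?

They would collect at 48 hours, which supplies more vesicles of similar quality.

Question 2: When would that reasoning mislead, and does it here?

It misleads when freshly nanoelectroporated cells do the loading, because vesicle mRNA can peak early and decline while secretion stays high. Her cells are never porated, and the cargo is added after purification, so there is no early loading peak to miss.

Question 3: How should she proceed?

She should harvest at 48 hours, load the vesicles and check loading as usual.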